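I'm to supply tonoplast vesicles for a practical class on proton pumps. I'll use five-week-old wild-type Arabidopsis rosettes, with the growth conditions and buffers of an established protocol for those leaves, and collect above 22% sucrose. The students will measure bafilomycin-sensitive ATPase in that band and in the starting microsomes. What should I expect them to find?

I'll be naming a membrane by where a recipe says it floats. That becomes risky when the recipe's numbers describe a different organism from the one in the tube. With Salicornia bigelovii shoots, whose tonoplast bands at an estimated 26–31% sucrose, this step would lose most of it. I'd need markers on a continuous gradient and new steps around their peak.

But mine is Arabidopsis, where the light cut is validated, and I'm keeping the tissue and conditions unchanged. I expect the band to be enriched in tonoplast, with more bafilomycin-sensitive activity per milligram than the microsomes. I'll pour the usual step and collect the band on top.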